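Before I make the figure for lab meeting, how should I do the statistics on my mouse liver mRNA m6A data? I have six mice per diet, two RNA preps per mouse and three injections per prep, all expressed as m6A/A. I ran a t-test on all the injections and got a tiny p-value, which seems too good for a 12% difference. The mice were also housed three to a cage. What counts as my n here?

Strictly, your n is two cages per diet, assuming each cage shared its food, because diet was assigned by cage. Preps and injections only measure technical precision, so treating them as 36 independent values per diet produced a misleadingly small p-value.

1. Average the three injections for each prep, then the two preps, to get one m6A/A value per mouse.
2. Average the mice within each cage and run an ordinary two-sample t-test on the four cage means, giving two degrees of freedom. With this balanced design, a mixed model with cage as a random effect should give essentially the same answer.
3. Report the 12% difference with its 95% confidence interval. Expect it to be wide, so a nonsignificant result would not show that diet has no effect.
4. Plot six points per diet, coloured by cage, with cage means marked. State both the mouse and cage numbers in the legend.

You can also show a six versus six test as exploratory, but it assumes no cage effect, which four cages cannot establish.

For lab meeting, I would call this preliminary, and encouraging if both cages on one diet sit above both on the other. Next time, put the effort into more cages, perhaps five or six per diet with two mice each, and fewer repeat injections.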